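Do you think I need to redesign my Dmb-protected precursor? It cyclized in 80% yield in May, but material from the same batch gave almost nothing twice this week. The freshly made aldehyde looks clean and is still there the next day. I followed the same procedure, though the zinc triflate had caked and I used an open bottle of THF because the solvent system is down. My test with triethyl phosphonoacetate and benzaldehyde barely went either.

No, I wouldn't redesign it. The same batch has already cyclized in 80% yield, and your benzaldehyde control failed without any peptide present, which points to the reagents. My best bet is water from the caked zinc triflate, the open THF or both. It suppresses formation of the phosphonate anion, leaving your aldehyde untouched.

Use a fresh bottle of zinc triflate, or dry yours under high vacuum at about 125 °C for several hours and cool it under argon. Take THF from a sealed anhydrous bottle, or stand peroxide-free THF over freshly activated 3 Å sieves for two to three days. Aim for less than 50 ppm water if you have Karl Fischer titration available.

Repeat the benzaldehyde test with both replaced before spending more precursor. To identify the culprit, run two more vials alongside, each with one old component. If even the fresh combination is sluggish, replace or distil your amine base and any TMEDA, since these also absorb water. Should good zinc triflate be unavailable, dry LiCl with DIPEA in acetonitrile is a reasonable fallback, though you should check for epimerization.

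Once the control works, cyclize 10 to 20 mg under the May conditions. Make the aldehyde that day, and evaporate its precursor from dry toluene beforehand, because peptides hold on to water.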